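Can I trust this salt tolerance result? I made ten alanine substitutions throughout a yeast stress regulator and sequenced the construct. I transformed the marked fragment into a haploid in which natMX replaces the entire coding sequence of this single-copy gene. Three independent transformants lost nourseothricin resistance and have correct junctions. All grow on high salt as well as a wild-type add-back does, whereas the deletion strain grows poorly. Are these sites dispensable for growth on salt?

Best answer: People usually rely on a sequenced construct, marker exchange, and junction PCR, which can miss substitutions erased by copying from a wild-type gene. That risk arises in a heterozygous diploid, whose second chromosome provides the template. Your recipient was a haploid lacking the entire coding sequence, so there was nothing to restore those sites from. Go ahead with your usual strain validation and interpret the plates as you planned. Phosphorylation at these ten positions is unnecessary for growth at the salt concentration you tested, although other sites could contribute.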